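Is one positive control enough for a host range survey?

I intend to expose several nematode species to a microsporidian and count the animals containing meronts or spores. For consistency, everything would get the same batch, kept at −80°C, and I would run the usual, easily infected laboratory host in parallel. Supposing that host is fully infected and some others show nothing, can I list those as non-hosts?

Best answer: You could end up listing a real host as a non-host. An easily infected control can pass with spores that miss a marginal one. This is known for Nematocida ausubeli, which after a month at −80°C can fail in Oscheius tipulae while infecting essentially every Caenorhabditis elegans. Don't assume your pair, or a shorter storage time, is safe.

Your best bet is never frozen spores, plated within two hours of extraction. Add the least susceptible known host to your permissive and spore-free controls. Split one preparation across two strains per species, in duplicate, giving each 6 cm plate of 20 L4s or young adults 5 million spores in 100 µl of water. Score at 72 hours at 23°C and recheck blanks at 120 hours. Trust negatives only when both positive controls work.

If you must depend on frozen material, first compare an aliquot stored for the intended time with fresh spores, at equal doses on replicate plates of both control hosts. Similar infection justifies trying it, with the marginal host in every assay. Otherwise, run the survey fresh.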